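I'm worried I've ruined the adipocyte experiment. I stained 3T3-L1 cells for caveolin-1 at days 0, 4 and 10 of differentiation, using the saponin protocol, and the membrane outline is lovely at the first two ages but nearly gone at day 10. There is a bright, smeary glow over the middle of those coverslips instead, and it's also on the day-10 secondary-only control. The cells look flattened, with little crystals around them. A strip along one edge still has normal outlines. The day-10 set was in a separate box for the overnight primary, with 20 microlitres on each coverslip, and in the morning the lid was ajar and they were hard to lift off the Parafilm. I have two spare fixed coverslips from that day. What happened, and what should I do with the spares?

The day-10 coverslips almost certainly dried out overnight. The open lid, sticking and salt crystals all fit, and the glow on the secondary-only control shows that it isn't caveolin. The normal strip probably stayed wet, so your experiment should be recoverable.

1. Check that the spares have stayed submerged and still have intact adipocytes. Stain one first, holding the other in PBS at 4 °C.
2. Keep the same protocol and dilutions, with saponin in the block, antibodies and washes. Include spare day-0 or day-4 coverslips if you have any.
3. Use 50 to 60 microlitres for a 12 or 13 mm coverslip, or about 100 for an 18 mm one, in a sealed box with wet tissue. Safer still, stain face up in a sealed 24-well plate with 250 to 300 microlitres.
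4. If using Parafilm, pipette PBS under the edge to float the coverslip before lifting, because adipocytes detach easily.
5. Image with your earlier settings. If the outlines return, use the last spare as the secondary-only control. If not, keep it for troubleshooting.

Don't quantify the dried set, even the good strip, or try restaining it, as that background rarely washes out. For a final intensity comparison, stain all three ages together from your next differentiation.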